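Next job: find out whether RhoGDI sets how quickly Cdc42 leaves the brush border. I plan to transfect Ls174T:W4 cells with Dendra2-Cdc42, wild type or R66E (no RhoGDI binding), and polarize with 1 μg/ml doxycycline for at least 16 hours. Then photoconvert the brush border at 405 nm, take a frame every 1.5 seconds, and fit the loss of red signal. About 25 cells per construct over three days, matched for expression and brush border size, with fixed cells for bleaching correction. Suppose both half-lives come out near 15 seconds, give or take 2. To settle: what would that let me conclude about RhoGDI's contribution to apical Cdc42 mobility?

Photoconversion marks the Cdc42 present in the brush border at one moment. Red signal then falls through every exit route combined, including lateral diffusion, spontaneous release and extraction by RhoGDI, which shields the geranylgeranyl anchor. For parallel routes, the rates roughly add. If extraction carries much of the traffic, removing it should lengthen the half-life.

A 15-second half-life corresponds to about 0.046 per second, and ten frames per half-life resolve it well. If RhoGDI supplied half of that rate, R66E should come out near 30 seconds, which would be easy to see. Matching expression and brush border size keeps the two constructs comparable.

Could R66E also change GTP loading or lipid attachment? Arg66 is a surface residue in switch II that contacts RhoGDI. It lies outside the nucleotide pocket and far from the C-terminal CAAX motif, and substitutions there leave prenylation and nucleotide cycling largely intact. To hide a major RhoGDI contribution, a side effect would also have to speed exit by almost exactly as much as losing extraction slowed it. A failed anchor would give diffuse cytosolic protein that cleared within a few seconds, quite unlike this result. Such a cancellation is too unlikely to change the reading.

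The conclusion would be that RhoGDI binding does not set the rate at which Dendra2-Cdc42 leaves the brush border under these conditions. Exit is mainly RhoGDI-independent, with lateral diffusion the leading candidate.

I would report both half-lives and the confidence interval of their difference, treating days as replicates. Taking the stated spread at face value, 13 versus 17 seconds would allow RhoGDI roughly a quarter of the exit rate, so a minor contribution remains possible, but a dominant one does not fit.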